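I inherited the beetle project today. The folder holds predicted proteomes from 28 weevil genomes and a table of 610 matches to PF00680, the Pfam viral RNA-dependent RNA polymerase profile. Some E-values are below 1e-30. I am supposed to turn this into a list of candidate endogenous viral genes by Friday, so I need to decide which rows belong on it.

Those E-values only tell me that the proteins resemble whatever trained PF00680, and its alignment has included reverse transcriptase (RT) relatives. Even my best rows could be RTs, so taking the top of the table won't do.

I'll make a tree of the source alignment and label the viral polymerase (RdRp) and RT groups from their characterized members. If both are there, each gets its own profile. Then I'll score all 610 proteins twice and subtract the RT bit score from the RdRp bit score. Clearly positive rows go on to validation, negative rows go out, and near ties stay unresolved.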